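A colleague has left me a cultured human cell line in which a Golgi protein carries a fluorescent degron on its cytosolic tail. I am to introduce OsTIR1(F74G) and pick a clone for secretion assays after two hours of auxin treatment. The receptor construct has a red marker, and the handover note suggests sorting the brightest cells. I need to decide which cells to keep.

More receptor need not mean less target. In budding yeast, moderate expression is enough, and very strong expression can worsen both untreated loss and final depletion. I cannot assume the same optimum in human cells, but sorting only the brightest could discard my best clones.

I will keep dim, medium and bright cells. After subtracting untagged background, I will compare each group's untreated target signal with the receptor-free parent, then measure what survives two hours of auxin. The group with least residual target and acceptable starting levels will supply my clones.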